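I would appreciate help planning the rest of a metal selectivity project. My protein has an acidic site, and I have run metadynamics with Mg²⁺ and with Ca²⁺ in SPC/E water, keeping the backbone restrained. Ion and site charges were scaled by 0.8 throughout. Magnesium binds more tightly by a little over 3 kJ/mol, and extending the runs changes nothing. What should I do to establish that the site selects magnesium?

Your free energies come from populations governed by the charges you assigned. Calcium appears to retain more charge than magnesium beside oxygen, so a common factor of 0.8 can underbind it. At one carboxylate, that can produce a false preference as large as yours, and longer sampling cannot remove it. Your priority is to calibrate the ions individually.

1. Simulate each with acetate, beginning at 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Give the partner the same factor and keep the box neutral.

2. Use well-tempered metadynamics on the distance to each carboxyl carbon and the ion's water coordination number, since water leaves slowly. Set the switching radius to give bulk coordination of six for magnesium and seven for calcium.

3. Calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Pb and Pu are reweighted bound and unbound populations, and Vu is the accessible unbound volume. For charge z at low ionic strength I, use log₁₀γ ≈ −0.52z²√I.

4. Count ion–carbon distances below 0.4 nm as bound, then vary that cutoff. It omits solvent-shared pairs that experiments may include.

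5. Adjust either factor if its result misses the experimental range, roughly −7.3 to −3.4 kJ/mol for magnesium and −6.8 to −2.5 for calcium. Confirm ion–oxygen distances near 0.21 and 0.23 nm, respectively.

6. Repeat the protein calculations with those parameters. Present protein and acetate selectivities together, and claim a site preference only if it clearly surpasses acetate's.

7. Try a second backbone conformation, because a slightly wider restrained site can weaken magnesium binding by a few kJ/mol.

The evidence for 0.85 is thin and does not include measured protein affinities, so your own acetate check matters. Leave gaps of 1–2 kJ/mol unresolved, do not multiply the bias by the number of carboxylates, and recalibrate for other ligands, water models or ion parameters.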